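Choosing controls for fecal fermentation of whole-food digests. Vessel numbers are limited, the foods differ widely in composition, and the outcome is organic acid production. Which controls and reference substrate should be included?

I'd include an inoculum blank, a digestion blank and inulin as the reference, for every donor in every run. The inoculum blank measures acids made from the stool and medium. The digestion blank is water taken through the whole digestion and then inoculated, and it's the one to subtract because enzymes and bile contribute background of their own. Inulin shows that the inoculum is active and lets you compare runs.

If vessels are tight, drop the inoculum blank first, then use duplicates rather than triplicates, keeping at least three donors. Sample every vessel at time zero, which costs no extra vessels and catches acids already in the foods. These can survive dialysis and no blank corrects for them, so calculate net production as each vessel's change from time zero minus the digestion blank's change. Uninoculated digests need only a one-time check per preparation in small tubes.

No single reference matches widely differing foods, so treat inulin as a performance check and buy one lot for the study. Resistant starch is better for starchy foods, though donors vary more in their response, and pectin suits fruit and vegetables. Add inulin after digestion because dialysis can remove it. Cellulose is dispensable, since it usually behaves much like the blank.

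Load everything at about 10 g/L dry matter, and record digestion recovery so you can also report acids per gram of original food. Check final pH too, as a drop below about 5.5 changes the acid profile and calls for more buffer or less substrate.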